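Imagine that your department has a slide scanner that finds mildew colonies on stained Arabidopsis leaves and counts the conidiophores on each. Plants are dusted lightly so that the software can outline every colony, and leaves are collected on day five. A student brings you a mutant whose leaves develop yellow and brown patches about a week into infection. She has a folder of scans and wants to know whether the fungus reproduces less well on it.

Ask yourselves what the leaf was doing when it was collected. It was probably still green and feeding the fungus. Spore density affects how soon and how strongly such a mutant responds, so the light dusting that suits the software can push necrosis beyond harvest. Perfectly accurate counts can then give a false negative.

The main repair happens before scanning. Inoculate three-week-old mutant and wild-type plants together at about 100 conidia/mm², and verify that dose on agar-coated coverslips among them. Wait seven days. If a pilot shows different timing, aim for three days after the first lesions. Take a leaf from at least ten plants of each genotype, photograph it to measure green, yellow and brown area, and stain with trypan blue.

Now switch off colony detection, because the colonies have run together. Have the scanner choose five random fields per leaf, each about 0.16 mm², and make sure it keeps dead and empty ones. Rejecting those would inflate your estimate. Add up the mature conidiophores and divide by the area examined, here 0.8 mm². One plant is one replicate, and you repeat the whole inoculation independently.

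Keep a sparse series too, at about 1 conidium/mm², for hyphal length through day four and conidiophores per colony on day five. If that looks normal while late sporulation falls, suspect late-acting resistance. Check that uninoculated plants have no lesions, and distrust any negative result where lesions barely preceded harvest.

Finally, these numbers are starting points with little testing across mutants. We have also changed dose, day and unit together. To isolate dose, score 1, 20 and 100 conidia/mm² by area on both days, and compare genotypes within each condition. Even then, you have not shown that tissue death is what stops the fungus.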